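A change confined to one part of a sample looks smaller when the unchanged parts are measured with it.

Cells lining blood vessels provide an example. Their regulator DLC1 can prevent activation of the signalling protein Rho at the bottom membrane. A whole-cell extract includes active Rho from everywhere else, making DLC1 seem ineffective. Microscopy restricted to that membrane reveals the inhibition. The measurement must be as local as the event.

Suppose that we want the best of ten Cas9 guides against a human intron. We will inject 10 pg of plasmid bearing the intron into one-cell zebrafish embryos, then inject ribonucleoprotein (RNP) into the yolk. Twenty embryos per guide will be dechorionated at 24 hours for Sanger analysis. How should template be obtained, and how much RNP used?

The nucleus corresponds to the bottom membrane, and cytoplasmic plasmid to the Rho elsewhere. If only a fraction of the plasmid is nuclear and the rest is unedited, observed editing is that fraction of nuclear editing. Active guides can thus fall below detection. Sequencing cannot focus on a location as a microscope can, so the separation must precede extraction.

Injected plasmid appears to stay largely unedited in the cytoplasm, so avoid whole-embryo lysis and isolate nuclei. Homogenise the washed embryos in 20 µL of ice-cold buffer and spin at 10,000 × g for 8 minutes. Resuspend the pellet in 200 µL, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat the cushion, then digest the pellet with proteinase K. Inject about 3 fmol of RNP for every guide, twice the dose for genomic targets.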